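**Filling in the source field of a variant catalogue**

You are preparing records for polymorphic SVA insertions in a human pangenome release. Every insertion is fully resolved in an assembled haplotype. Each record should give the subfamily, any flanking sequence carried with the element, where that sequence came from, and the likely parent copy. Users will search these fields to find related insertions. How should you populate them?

In assembled human genomes, polymorphic SVAs carry 3′ transductions as short as 9 bp, and longer transductions can match several reference positions. Demanding 30 bp and one hit therefore leaves fields wrongly empty.

1. Align each insertion, plus 500 bp on either side, to its subfamily consensus. Inspect it by eye and retain extra 3′ sequence that is not poly(A) and lies within the target-site duplications (TSDs).
2. Look for sources in GRCh38, T2T-CHM13 and the catalogue itself, searching beside the segment's origin where it maps.
3. Align short segments to those candidates and their flanks. Finding a candidate's TSD in the segment confirms the link, subject to the next step for short calls.
4. Test segments below 30 bp, since the tiniest might be mutated tail. Select sources on SVA similarity alone, then compare matches just after their tails with matches after the same number of unrelated tails. Lower the cutoff as far as sources keep a clear lead. Without a lead, enter those segments as unresolved.
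5. For segments with several hits, map their parts separately, because one transduction can combine loci. Filter by percent identity.
6. Reject as the origin any hit followed by poly(A) or enclosed with an SVA in a single TSD pair. Such hits can be processed pseudogenes or other insertions carrying the same sequence.
7. Prefer hits also present at the corresponding chimpanzee locus. Enter “ambiguous” if several survive.

Keep origin and immediate source in separate fields, since a copy rejected in step 6 can still be the parent. Expect no recoverable source for about a sixth of transduction carriers, and retain their records anyway. Release the catalogue with short calls flagged and with summary counts that include and omit them.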